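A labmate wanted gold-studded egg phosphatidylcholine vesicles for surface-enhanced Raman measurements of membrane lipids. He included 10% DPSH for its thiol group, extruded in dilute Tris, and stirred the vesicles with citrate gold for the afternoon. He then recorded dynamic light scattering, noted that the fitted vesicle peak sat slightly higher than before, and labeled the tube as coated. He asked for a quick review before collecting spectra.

The label is premature, because that peak can rise without binding. DPSH's phosphate leaves these vesicles negative, so they probably repelled the citrate particles before any thiol reached them. He should rebuild them with cationic DOTAP, starting from phosphatidylcholine, DOTAP and DPSH at 65:25:10 by mass, and confirm a positive zeta potential before repeating the incubation. He can accept attachment when the Z-average grows by roughly two particle diameters, polydispersity stays around 0.2 or less, and no separate gold or aggregate peak appears.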